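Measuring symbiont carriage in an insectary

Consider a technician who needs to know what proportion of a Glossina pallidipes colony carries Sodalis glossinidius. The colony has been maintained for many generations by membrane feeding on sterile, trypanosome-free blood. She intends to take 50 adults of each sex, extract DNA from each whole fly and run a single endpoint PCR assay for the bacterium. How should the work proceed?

Whole-fly extracts can mislead when wild tsetse are screened for trypanosomes. PCR detects parasites that a fly has only swallowed, and experience at the bench is that abdomens can test positive for up to eight days after an infected meal, compared with about a day for heads. Such surveys therefore use the head and proboscis.

These flies, however, drink sterile blood, and the only target is their own symbiont, which lives in the gut among other tissues. The abdomen is a legitimate part of the sample, and the technician's plan is sound.

1. Draw flies from cages across the colony so that the sample represents it. Record cage, sex and age.
2. Place each fly in its own tube of 95% ethanol and hold it at 4 °C until extraction.
3. Let the ethanol evaporate from the fly, freeze it in a fresh tube in liquid nitrogen, and crush it with a clean pestle. Between specimens, soak the forceps in 10% bleach for more than three minutes and rinse them.
4. Purify the DNA on a column, following the manufacturer's tissue limit and elution volume.
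5. Amplify the Sodalis haemolysin gene for 30 cycles, annealing at 54 °C. Include the usual positive control, extraction blank and no-template control.
6. Separate the products on an agarose gel, and score a fly as positive when its band matches that of the positive control. Enter the others as "not detected", a category that covers both absence and low density.
7. Divide the number of positive flies by the number tested, and calculate a binomial confidence interval for each sex.

The technician should extract the flies whole, as intended, and report these proportions as the colony's detectable Sodalis carriage.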